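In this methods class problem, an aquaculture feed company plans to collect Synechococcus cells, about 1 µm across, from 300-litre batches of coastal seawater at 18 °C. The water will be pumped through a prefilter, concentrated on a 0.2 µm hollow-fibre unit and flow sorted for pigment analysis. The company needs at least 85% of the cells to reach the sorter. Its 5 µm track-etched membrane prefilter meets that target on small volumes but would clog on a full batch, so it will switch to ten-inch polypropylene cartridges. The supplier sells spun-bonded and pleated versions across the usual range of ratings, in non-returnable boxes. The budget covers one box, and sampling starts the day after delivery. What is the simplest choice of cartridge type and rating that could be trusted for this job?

The tempting choice is a 5 µm cartridge, since that rating already works. However, a track-etched membrane is a thin sheet with uniform holes, through which 1 µm cells pass easily. Polypropylene cartridges are fibre mats, which also catch particles well below their rating by interception and adhesion. The earlier recovery therefore does not transfer, and losses could increase as debris accumulates.

A spun-bonded cartridge poses the greater risk because the water crosses a thick wall of fibres. A pleated one has thinner material and more area, but it is still fibrous, so pleating alone does not make 5 µm trustworthy. An absolute rating would not help, since it specifies what is stopped and promises nothing about what passes. Clear filtrate and good flow could accompany substantial cell loss, possibly leaving an unrepresentative population for pigment analysis.

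With one non-returnable box and no time for comparisons, the choice should err towards coarseness. A 10 or 20 µm cartridge might work, but it leaves less margin, and the 15% allowable loss must also cover concentration.

The objection is that a coarse filter admits more material. Yet the prefilter need only remove zooplankton and debris that could block the fibre channels, typically hundreds of micrometres wide. Larger algae can be distinguished at the sorter by scatter and fluorescence. Small grazers will pass, but should take few cells during prompt processing. Extra fouling is manageable, whereas cells trapped in the cartridge are lost.

The company should buy pleated polypropylene cartridges rated at a nominal 50 µm. They are very likely to pass nearly all free Synechococcus cells, although reaching 85% overall is less certain because it also depends on the hollow-fibre unit. Two precautions are worthwhile: passing the concentrate through a roughly 35 µm mesh to protect the sorter nozzle, and comparing total cell numbers before and after each stage on the first batch.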